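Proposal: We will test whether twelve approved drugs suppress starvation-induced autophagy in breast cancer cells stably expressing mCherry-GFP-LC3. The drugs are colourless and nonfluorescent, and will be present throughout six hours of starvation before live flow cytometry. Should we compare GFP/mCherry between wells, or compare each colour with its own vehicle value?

Review: Compound fluorescence, the customary complaint, doesn't arise with these drugs. However, your first option uses a yardstick that treatment can stretch, and an enlarged denominator conceals an enlarged numerator. Spray researchers who divide a droplet's spread by its starting diameter can underrate good formulations, because surfactant also puffs up the starting droplet with air.

An autophagy inhibitor can likewise spare GFP from quenching and mCherry from digestion. Both then exceed starved vehicle levels, the ratio hardly moves, and an active drug looks inert. Not every laboratory sees the colours move together, so check whether six hours of starvation lowers both in your cells.

Take the second option, adding identically treated cells expressing mCherry-GFP without LC3. For each colour, calculate R as the drug-to-vehicle fold change in the LC3 line divided by that in the control line, using starved vehicle wells on the same plate. Score autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry), and read negative scores beyond vehicle variation as inhibition.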